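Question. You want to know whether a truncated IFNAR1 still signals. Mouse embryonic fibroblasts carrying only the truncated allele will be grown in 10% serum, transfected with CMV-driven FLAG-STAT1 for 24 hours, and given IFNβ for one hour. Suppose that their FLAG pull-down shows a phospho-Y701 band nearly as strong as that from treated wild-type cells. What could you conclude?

Model answer. The protein being measured has been supplied in excess. An overabundant signaling protein can be modified without its usual input, so the modification may say little about events upstream. Here the pull-down collects precisely that surplus protein, and a dead receptor could be scored as functional.

We can conclude only that some kinase acts on STAT1. Transient overexpression can cause Y701 phosphorylation even without IFNAR1, although other systems show proper interferon dependence, for unknown reasons.

To judge the truncation, compare mutant, wild-type and IFNAR1-knockout cells, each with and without IFNβ, preferably using endogenous STAT1 in untransfected cultures. Normalise phospho-Y701 to total STAT1, then divide treated by untreated. The result should be well above one for wild type and near one for the knockout. Only induction clearly exceeding the knockout's would show that the truncated receptor signals.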